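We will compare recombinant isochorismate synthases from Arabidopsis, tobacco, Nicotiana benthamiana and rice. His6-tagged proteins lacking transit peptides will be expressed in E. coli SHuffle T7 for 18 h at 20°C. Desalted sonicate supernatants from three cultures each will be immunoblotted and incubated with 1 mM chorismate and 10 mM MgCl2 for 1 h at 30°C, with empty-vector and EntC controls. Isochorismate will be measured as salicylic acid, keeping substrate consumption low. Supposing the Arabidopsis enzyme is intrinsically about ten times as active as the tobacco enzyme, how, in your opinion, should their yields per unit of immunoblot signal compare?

I am dividing product by soluble tagged protein, so I need to ask whether that signal represents working enzyme equally well for both species. With an anti-His antibody, unsaturated bands and only the full-length product counted, it should represent the amount of protein reasonably well.

Could the bacterial host leave one enzyme less functional? Soluble protein can be misfolded, and SHuffle's oxidising cytoplasm is not a natural setting for a plastid stromal enzyme. But to erase a tenfold advantage, the active fraction of the Arabidopsis protein would have to be about a tenth of the tobacco fraction. These are homologous enzymes, expressed cool without their transit peptides, and insoluble material is discarded. Their chemistry needs magnesium, which is supplied, and has no established requirement for a plant-specific modification. I could believe a modest difference in active fraction, but have no particular reason to expect one that large.

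I also wonder about competing reactions in the extract. Host enzymes can make or consume chorismate and isochorismate, but desalting removes the small cosubstrates that several need, and the overexpressed synthase should dominate production. Empty-vector extract measures background synthesis, while EntC shows that product can be recovered. With similar extract loads, proportional product losses and incomplete conversion to salicylic acid should largely cancel. Low chorismate consumption also keeps this reversible reaction away from equilibrium, which would otherwise compress the difference. At 1 mM substrate, modest differences in affinity should matter little.

I therefore expect the Arabidopsis extract to yield roughly ten times as much salicylic acid per unit of immunoblot signal as the tobacco extract, after subtracting the empty-vector background. The ratio will be approximate, particularly if the tobacco yield lies near that background, but the design should recover both the ranking and the order of magnitude.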